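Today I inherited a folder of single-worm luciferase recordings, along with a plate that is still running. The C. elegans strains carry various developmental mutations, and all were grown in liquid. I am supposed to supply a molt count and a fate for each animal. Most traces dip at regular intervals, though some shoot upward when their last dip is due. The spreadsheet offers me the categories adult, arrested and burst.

Ticking "burst" for those traces could lose a molt and record a death that has not happened. A jump replacing a dip may mean that the pharyngeal cuticle failed to come off. Support for this is narrow, so I need anatomy.

I will stop the plate after the jumps and mount those worms beside same-strain animals with ordinary traces. Agar stocks will not do, as the fault may need liquid culture. I will inspect heads for cuticle anchored at the mouth and vulvas for extrusion, then log confirmed shedding failures as attempted molts.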